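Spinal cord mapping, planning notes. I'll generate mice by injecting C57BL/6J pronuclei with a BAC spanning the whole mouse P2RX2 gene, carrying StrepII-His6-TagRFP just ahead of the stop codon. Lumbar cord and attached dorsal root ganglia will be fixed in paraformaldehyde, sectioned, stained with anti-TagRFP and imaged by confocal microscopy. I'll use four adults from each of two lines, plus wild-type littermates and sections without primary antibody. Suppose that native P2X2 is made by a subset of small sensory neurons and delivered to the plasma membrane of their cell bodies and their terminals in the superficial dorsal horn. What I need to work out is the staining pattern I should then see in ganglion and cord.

The BAC supplies the gene's own regulatory sequences, so the transgene should be expressed in the neurons that normally make P2X2. Because TagRFP is fused to the subunit, staining will follow the protein to its destination.

Could the tag prevent assembly or surface delivery? That would require it to disrupt folding, subunit contacts or a trafficking signal. P2X trimers assemble through their extracellular and transmembrane regions, whereas the tag sits at the end of P2X2's long, flexible cytoplasmic tail, a position that generally tolerates fluorescent proteins. TagRFP is essentially monomeric, the affinity tags are small, and native subunits remain available as partners. I therefore expect normal localisation.

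In the ganglia, I should see a subset of small neurons outlined by membrane staining, with some cytoplasmic signal from receptor being made and transported. Nuclei and most large neurons should be unstained, and faint labelling may extend along dorsal root fibres. Both lines should show the same distribution, although brightness may differ with copy number. Wild-type sections should show only background, as should sections without primary antibody, apart from any weak surviving TagRFP fluorescence.

In the cord, these neurons should produce a band of fine fibres and puncta capping each dorsal horn in laminae I–II, with staining falling away sharply in the deeper laminae.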